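Cultured brain slices let us ask whether a drug protects neurons from prions. For that, untreated slices have to degenerate. Slices from normal mice take some five months, far longer than those with extra prion protein. Adapt your endpoint from the faster kind, and you'll finish before there is any damage to prevent.

Or take a plate of bacteria with an antibiotic disk on it. For some strains with drug-destroying enzymes, the surrounding zone is empty at the routine 20-hour reading, yet dotted with survivors at 40. In both cases, we report that nothing happens because we stopped looking too soon.

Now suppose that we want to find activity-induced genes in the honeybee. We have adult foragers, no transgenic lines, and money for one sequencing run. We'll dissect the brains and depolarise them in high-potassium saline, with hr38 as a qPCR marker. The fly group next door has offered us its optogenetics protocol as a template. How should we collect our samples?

We get one snapshot of a process whose speed we don't know, and our only template comes from another system. If ours is slower, responsive genes will look silent. The fly group's customary hour would be our overnight plate reading, and the genes we missed would be the late colonies, or the neurons yet to die.

There are grounds for suspicion. In dissected fly brains, KCl induces activity genes more slowly than light or heat does, and nobody knows why. An hour yields mostly stress genes, so you harvest at about 90 minutes. Bees may differ, so first run qPCR at 60, 90 and 120 minutes, with matched saline and freshly dissected controls. Measure heat-shock genes too, and sequence the earliest time at which hr38 is clearly up and stress no longer dominates.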